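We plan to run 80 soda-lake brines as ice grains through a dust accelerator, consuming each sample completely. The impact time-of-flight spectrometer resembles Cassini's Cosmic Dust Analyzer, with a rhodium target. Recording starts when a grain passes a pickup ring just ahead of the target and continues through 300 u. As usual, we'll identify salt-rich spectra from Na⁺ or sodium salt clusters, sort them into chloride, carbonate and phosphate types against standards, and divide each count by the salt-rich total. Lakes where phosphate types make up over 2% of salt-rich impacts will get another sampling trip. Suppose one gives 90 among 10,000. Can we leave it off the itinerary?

Ninety in 10,000 salt-rich impacts is 0.9%. The counting error is about 9.5 events, giving me a 95% interval of roughly 0.7 to 1.1%. The threshold is 200 events, so chance will not close the gap. I would need to be missing more than half the phosphate grains relative to the other types, and with the sample consumed, I should consider whether that could happen.

The trigger is the first place to look. If recording depended on a strong impact signal or a particular early ion, composition could decide which spectra were captured or where they began. Here the pickup ring starts the record before impact, so neither applies. The ring does require enough charge on the grain, but for salty ice that should depend mainly on size and charging conditions. I see no reason for a twofold bias against one anion.

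Next I consider whether the diagnostic peaks fit in the window. Sodium phosphates should give clusters such as Na₂PO₃⁺ at 125 u, Na₃HPO₄⁺ at 165 u and Na₄PO₄⁺ at 187 u, all comfortably below 300. Rhodium and its dimer fall at 103 and 206. A rhodium-sodium ion at 126 could crowd the first phosphate peak, but would leave the other two available for matching against the standards.

Could phosphate grains fail to count as salt-rich? In a soda brine, sodium is the dominant cation and ionizes readily, so they should pass the same test as chlorides and carbonates. Carbonate-dominated grains might contain minor phosphate without being classed as phosphate types, but the rule concerns the frequency of those types, which is what I am measuring. Salt-poor grains cannot dilute that frequency because they are excluded from the denominator.

I see little risk that this lake really exceeds the 2% criterion, so I would leave it off the itinerary.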